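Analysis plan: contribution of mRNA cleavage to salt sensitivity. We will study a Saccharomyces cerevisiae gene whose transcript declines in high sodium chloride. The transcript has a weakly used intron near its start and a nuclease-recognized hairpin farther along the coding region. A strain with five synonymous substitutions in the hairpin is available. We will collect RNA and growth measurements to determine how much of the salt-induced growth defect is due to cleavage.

The primary estimate will come from an allele that blocks cleavage without adding splice junctions. Synonymous changes can create an acceptor that feeds spliceosome-mediated decay, so simply comparing the existing strain with wild type could understate the contribution even when cleavage is abolished.

1. We will inspect the edit and its flanks for a newly formed pyrimidine, adenine, guanine motif, prioritizing any that follow a donor, plausible branch point and pyrimidine-rich tract. Replacement codons will avoid such motifs.

2. We will construct an in-frame deletion of a few codons at the hairpin tip and verify that its protein functions. Any disagreement between alleles will be investigated before estimation.

3. RT-PCR primers will sit upstream of the donor and downstream of both the edit and native acceptors. We will include a nuclear exosome mutant to reveal unstable products and sequence unexpected ones. Northern blots will separately confirm loss of cleavage.

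4. We will grow wild type, substitution and deletion side by side, each with and without a donor mutation. Added splicing will be suspected if the substitution rescues less than the deletion, the substitution-plus-donor strain matches the deletion, and the donor mutation alone does little. The deletion-plus-donor strain will control for lost native splicing and altered nuclear retention.

5. We will report the growth-rate gain over wild type for the allele without new junctions. If both alleles are clean and agree, either will serve.

6. We will follow full-length RNA, cleavage fragments and splicing intermediates at several salt concentrations and times, extending beyond an hour. Splicing-mediated decay can pause after salt shock and then resume. Cleavage may dominate at moderate stress, while severe stress may require blocking both routes.

Evidence for this artifact comes from one yeast gene, with increased decay inferred genetically. Its frequency is unknown, so we will rely on our own measurements and apply no correction factor.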